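This method is for measuring passive, paracellular phosphate flux across intestine in Ussing chambers. Absorptive flux down a low millimolar gradient is easily taken as purely passive, yet in mouse jejunum it exceeds reverse flux at 2 mM. Permeability calculated from absorption alone therefore comes out too high, by an amount that takes a reverse measurement to estimate. At 70 mM, flux is far larger and similar in both directions.

The excess at 2 mM probably comes from a carrier, presumably NaPi-IIb, despite its weak jejunal expression and Km of about 50 µM. Saturation caps carrier flux without removing it, while diffusion keeps rising with concentration and eventually dominates. In unclamped tissue, a lumen-negative voltage could also favor absorption.

To study passive transport in mouse jejunum, use a gradient of about 70 mM. One suitable setup uses ³²P tracer at 37 °C in oxygenated Ringer at pH 6.0, containing 145 mM NaCl, 3.6 mM KCl, 3.6 mM NaHCO₃, 5 mM glucose, 1 mM MgCl₂ and 1.3 mM calcium gluconate. Equilibrate for 30 minutes, apply NaH₂PO₄ and tracer to the donor side, and sample the receiver at 0, 60, 90 and 120 minutes.

Before calling flux at another concentration paracellular, measure it in both directions in matched tissue clamped to 0 mV, reversing both gradient and tracer. If absorption is larger, repeat without sodium or with a NaPi-IIb inhibitor. Estimate passive permeability as blocked or reverse flux per unit area divided by donor concentration if that closes the gap, and otherwise report only total permeability.

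The asymmetry at 2 mM holds for excised jejunum from adult male mice at pH 6 with sodium and glucose present. For other segments, females, other species, neutral pH or sodium-free buffer, include the reversed gradient as a precaution. A 70 mM gradient exceeds normal rodent luminal phosphate, roughly 6–35 mM, so it does not give the passive share in vivo.

Absorptive flux alone is the right measure when the question is total absorption. It is also a reasonable measure of passive transport wherever the two directions match, although a match can hide a small active component. By default, use 70 mM for passive flux in mouse jejunum, and call a flux at lower concentrations mostly passive only after the reverse flux matches it.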